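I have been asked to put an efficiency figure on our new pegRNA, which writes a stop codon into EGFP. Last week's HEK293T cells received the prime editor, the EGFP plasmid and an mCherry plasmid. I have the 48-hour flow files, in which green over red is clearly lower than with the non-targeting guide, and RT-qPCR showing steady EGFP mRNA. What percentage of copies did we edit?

I can't get that from these files. A nickase aimed at a reporter can lower its protein without editing it or reducing its mRNA, so the dimming probably overstates editing, and the steady RT-qPCR doesn't reassure me.

I'll repeat the transfection, adding wells with the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase. Their drop against the non-targeting wells will give me the background. At 48 hours I'll also collect DNA and deep-sequence the target. My efficiency figure will be reads with exactly the intended edit divided by all aligned reads.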